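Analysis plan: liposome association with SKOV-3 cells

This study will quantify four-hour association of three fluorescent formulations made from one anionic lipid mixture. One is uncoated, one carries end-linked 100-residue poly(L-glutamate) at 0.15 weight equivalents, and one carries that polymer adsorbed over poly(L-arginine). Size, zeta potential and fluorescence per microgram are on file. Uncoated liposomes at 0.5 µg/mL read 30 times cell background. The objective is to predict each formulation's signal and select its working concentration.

Rationale. The two coatings will be analysed separately, each against uncoated liposomes. We will not treat uncoated association as a lower bound. Those particles bind cells unaided, and a dense graft can suppress that binding even at similar charge, probably by creating a hydrated brush.

Step 1. We will assign provisional relative associations of r = 0.1 to the end-linked formulation and r = 10 to the layered one. These values derive from only one ovarian cancer line. They will not be applied to other polymers, since lipid-anchored hyaluronan, for example, can enhance uptake in liver cancer cells rich in CD44.

Step 2. We will verify graft loading. Suppression is expected near 0.15 weight equivalents, even with anchors several nanometres apart. Batches above that level will be examined for discs and micelles.

Step 3. Signal will be predicted as A + r(S − A), where A is autofluorescence and S is the uncoated total. At equal dose and brightness, this gives about 4 times background for end-linked particles and about 290 for layered particles, barring saturation. Scaling dose by 1/r, we will reserve enough end-linked material for 5 µg/mL, plus the pilot.

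Step 4. The pilot will include untreated cells, uncoated and layered particles at 0.5 µg/mL, and end-linked particles at 0.5, 1.5, 5 and 10 µg/mL.

Step 5. Each reading will have autofluorescence subtracted and will be divided by brightness and concentration. Dividing by the corresponding uncoated value yields the measured r. Only points in the linear range will contribute.

Step 6. We will interpolate the concentration that matches the uncoated signal and accept it only if viability and wash background are satisfactory. Compensation by dose is unproven, so an inadequate plateau will trigger a change to uncoated or layered particles.

Results will be reported as association, because this readout combines surface-bound and internalised liposomes.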